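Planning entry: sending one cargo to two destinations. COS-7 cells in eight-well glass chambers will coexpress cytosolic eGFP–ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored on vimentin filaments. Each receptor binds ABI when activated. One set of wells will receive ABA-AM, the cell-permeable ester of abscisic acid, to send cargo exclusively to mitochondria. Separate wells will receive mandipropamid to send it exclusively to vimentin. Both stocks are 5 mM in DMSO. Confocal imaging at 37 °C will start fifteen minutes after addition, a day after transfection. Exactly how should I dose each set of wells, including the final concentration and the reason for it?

Exclusive delivery requires each compound to activate its own receptor while leaving the other idle, so the dose has a ceiling as well as a floor. Mandipropamid is the easier case. It enters cells readily, activates its engineered receptor at nanomolar concentrations, and fits the unmodified PYL pocket poorly. A few hundred nanomolar should recruit cargo well within fifteen minutes.

ABA-AM needs more thought. The remodelled pocket of PYR^Mandi lacks the lysine that normally pairs with the carboxylate of abscisic acid, which argues against activation by the free hormone. However, you are adding a neutral ester, and discrimination against the acid does not guarantee discrimination against that form. Cleavage also traps the acid inside cells, potentially well above the bath concentration. A convenient thousandfold dilution to 5 µM therefore carries a risk of sending some cargo to vimentin, although I cannot say that it would.

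The same trapping makes a low dose workable. The high concentrations used for free abscisic acid largely compensate for poor entry, which the ester overcomes. At 200 nM, the medium holds ample compound relative to the tiny cell volume, and fifteen minutes at 37 °C should allow uptake and cleavage. Premature hydrolysis by serum esterases would matter more at this dose, so the medium should be serum-free.

Competition between the activated receptors is not otherwise a concern, because the treatments occupy separate wells and nothing must be reversed. Solvent effects should be negligible at 0.1% DMSO.

Use 200 nM final for each compound, enough for recruitment while limiting the risk of ABA-AM activating PYR^Mandi. Dilute each stock 1:25 in DMSO, then 1:500 in warm, serum-free imaging medium immediately before use. Add 150 µL to wells containing 150 µL of that medium, mix gently, and image after fifteen minutes. I am confident about mandipropamid and moderately confident that ABA-AM will be fully selective.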